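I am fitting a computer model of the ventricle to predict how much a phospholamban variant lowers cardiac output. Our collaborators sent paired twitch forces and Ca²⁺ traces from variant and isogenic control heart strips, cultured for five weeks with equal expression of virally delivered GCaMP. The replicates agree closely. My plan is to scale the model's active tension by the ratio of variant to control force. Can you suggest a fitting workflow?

Take that scaling factor from strips that never expressed GCaMP. Prolonged Ca²⁺ buffering can ease damage in diseased muscle and impair healthy muscle, so equal expression does not make its effects cancel. Your model could inherit less than half the real deficit.

1. Ask for untransduced, empty-vector and GCaMP strips of both genotypes, split from shared differentiations and repeated across batches. Viral dose, age, pacing and external Ca²⁺ should match.
2. Fit active tension to R, the ratio of mean variant to mean control force, in the untransduced strips. Carry its uncertainty into predicted output.
3. Estimate I = R(GCaMP) / R(empty vector), with an interval from the genotype-by-vector interaction on log force, accounting for batch. Include the existing forces only if meaningful sensor and vector effects are excluded. This bias has narrow supporting evidence, and your variant may show none.
4. Check the Ca²⁺ kinetics, including time to 80% decay, in sensor-free cells briefly loaded with Fura-2.

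Until then, label predictions as conditional on GCaMP expression and possibly much too optimistic.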